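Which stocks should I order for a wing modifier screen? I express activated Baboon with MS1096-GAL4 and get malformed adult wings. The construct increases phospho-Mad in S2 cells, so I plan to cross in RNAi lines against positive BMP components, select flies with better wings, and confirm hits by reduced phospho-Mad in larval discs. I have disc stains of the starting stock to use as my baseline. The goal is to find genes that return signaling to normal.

Before ordering, compare those stains with driver-only discs. Your starting stock may already be below normal, in which case lowering phospho-Mad further is no rescue.

Two effects need separate estimates. Baboon can phosphorylate Mad, but dSmad2 largely blocks that in the larval pouch. Overexpressed Baboon can also weaken the existing Thickveins signal, probably by hoarding their common partner, Punt. Resting S2 cells would barely register that second effect.

Map where your driver is active and check the normally bright cells within it, using staining outside the domain as a technical control. Then compare four genotypes: driver alone, Punt, activated Baboon, and both transgenes. A drop with Baboon that extra Punt reverses, perhaps past normal, fits titration. The mechanism remains uncertain because Punt could also increase Baboon's direct output.

If you find a drop, define larval rescue as recovery toward the control gradient. Score adult wings as a separate outcome. Their defects may still depend on Mad at another stage, so a better wing does not establish that larval signaling was repaired.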